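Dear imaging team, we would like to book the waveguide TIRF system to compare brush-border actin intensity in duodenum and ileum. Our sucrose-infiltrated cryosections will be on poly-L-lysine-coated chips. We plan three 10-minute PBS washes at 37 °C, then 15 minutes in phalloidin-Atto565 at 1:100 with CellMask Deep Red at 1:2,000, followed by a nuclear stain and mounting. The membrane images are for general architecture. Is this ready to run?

Thank you for the details. One step puts two probes in the same bath, and we always query that, because protocols that work individually can misbehave when merged. Our instrument is unforgiving of any resulting residue, since it lights only about 150 nm above the chip.

For you, that residue would appear in the very channel you want to measure. It could raise the apparent actin intensity, and so create or obscure a difference between the gut regions. Phalloidin and CellMask together leave dense bright spots on waveguides, which phalloidin alone does not. We can't tell you the mechanism, and choosing Atto565 over Atto647N does not protect you.

As you only need architecture from the membranes, please collect adjacent sections on separate chips. Keep your washes, dilutions and times, but give one chip phalloidin and the other CellMask, in separate dishes. Wash twice for 5 minutes, stain both with Sytox Green at 1:500 for 10 minutes so that we can match them, then wash twice more and mount.

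CellMask also coats the chip itself, so we will illuminate the membrane sample through the waveguide until the off-tissue glow levels off. The tissue signal then generally holds for over five minutes. On the actin chip, we will confirm that the bare waveguide is free of spots before measuring your brush borders.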